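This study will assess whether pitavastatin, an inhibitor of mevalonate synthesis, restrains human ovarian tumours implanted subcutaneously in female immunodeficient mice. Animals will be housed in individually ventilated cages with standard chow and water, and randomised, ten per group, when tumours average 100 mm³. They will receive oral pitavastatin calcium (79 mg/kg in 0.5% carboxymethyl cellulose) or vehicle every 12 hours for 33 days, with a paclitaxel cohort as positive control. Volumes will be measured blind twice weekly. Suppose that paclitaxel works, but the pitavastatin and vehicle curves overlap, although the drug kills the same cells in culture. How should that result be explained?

The paclitaxel response shows that the model can reveal growth inhibition, but not that cells face the same conditions in a mouse as in a dish. Statins kill these cells largely by depleting geranylgeranyl pyrophosphate, which is needed to anchor small GTPases to membranes. Cultured cells have little outside supply. Mice on standard chow can obtain geranylgeraniol from its plant ingredients, and cells can phosphorylate this to restore the pool downstream of the blocked enzyme.

Feeding both groups the same chow does not cancel this effect. Vehicle tumours already make enough of the metabolite and gain little, whereas treated tumours receive precisely what the drug removes. Paclitaxel is indifferent to that supply. Since prenylation needs only small quantities and feeding continues throughout treatment, rescue could plausibly erase the whole response.

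Inadequate exposure is the other candidate, because statins are concentrated in the liver and bind plasma proteins. However, pitavastatin is well absorbed and relatively long-lived for a statin, and 158 mg/kg daily is a very large dose, making this less likely, although not excluded.

The likeliest explanation is therefore dietary geranylgeraniol bypassing the block, and the overlapping curves should not be read as intrinsic tumour resistance. Confirmation requires pitavastatin and vehicle groups on a defined geranylgeraniol-free diet, with and without geranylgeraniol added back, and with tolerability rechecked. Tumour drug levels and unprenylated Rap1A would help separate rescue from poor delivery. Growth should be restrained on the free diet and restored by supplementation.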